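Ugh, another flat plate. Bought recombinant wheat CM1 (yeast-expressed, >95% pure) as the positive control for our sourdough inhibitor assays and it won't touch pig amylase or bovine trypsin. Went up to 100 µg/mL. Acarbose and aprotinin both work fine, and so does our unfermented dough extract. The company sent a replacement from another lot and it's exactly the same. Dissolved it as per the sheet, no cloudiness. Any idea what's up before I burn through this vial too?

Save the vial, because CM1 is most likely just the wrong positive control. It belongs to the amylase/trypsin inhibitor family, but yeast-expressed CM1 can be pure and soluble and still inhibit neither enzyme. Native CM1 is one subunit of the tetrameric amylase inhibitor, which acts mainly on insect amylases, and it isn't an established trypsin inhibitor. Your 100 µg/mL is already about 7 to 8 µM, so going higher is unlikely to help, and insect amylase may not either.

Your controls show that both assays work, and the dough extract is active because it contains a native mixture, including the dimeric amylase inhibitors and separate trypsin inhibitors. Missing partners, a tag, glycosylation or folding could each contribute, so a flat plate doesn't prove the vial is damaged. Ask the supplier whether they ever measured inhibition, and against which enzyme. If they only checked purity, ask for a credit instead of a third lot.

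For amylase, buy a native wheat seed α-amylase inhibitor preparation with stated activity, or 0.19 purified from wheat. Avoid recombinant 0.19 or CM3 unless the lot has measured activity, since they can be just as flat. Start with a series from about 0.1 to 100 µg/mL and preincubate with the enzyme for 30 minutes at pH 6.9 before adding starch. If it is weak against pig enzyme, try human salivary amylase, which is generally more sensitive. For trypsin, keep aprotinin or use soybean Bowman-Birk inhibitor if you want a plant protein.

You needn't wait for an order, though. Make a large batch of unfermented dough extract, freeze single-use aliquots, and run a dilution series on every plate beside acarbose or aprotinin. That is arguably your best reference anyway, since you can report each sourdough as a percentage of unfermented activity per gram of dry flour. The CM1 may still be useful as an MS or blot standard.

When you get to the sourdoughs, bring every extract to assay pH and include a blank without added enzyme for each. Leftover acid can look like inhibition, while dough sugars and flour amylases can hide it.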